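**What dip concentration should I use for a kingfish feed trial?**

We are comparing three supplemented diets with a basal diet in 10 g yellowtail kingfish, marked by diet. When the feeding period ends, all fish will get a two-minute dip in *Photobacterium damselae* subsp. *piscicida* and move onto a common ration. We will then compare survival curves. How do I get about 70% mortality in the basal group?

Most people would raise the concentration, but intact kingfish die sparsely and unpredictably after brief dips, even at 10⁷ CFU/mL. Their skin apparently blocks entry. With ethical approval, anesthetize every fish and make one 1–2 mm tail cut just before dipping, which makes mortality dose-dependent. Evidence is limited, so pilot 10⁴–10⁷ CFU/mL in cut and intact fish, choosing the dose that kills 60–80% of the cut ones. Mix diets equally within tanks, since uninjured tankmates seldom become infected. Cutting may conceal any dietary benefit to the skin.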